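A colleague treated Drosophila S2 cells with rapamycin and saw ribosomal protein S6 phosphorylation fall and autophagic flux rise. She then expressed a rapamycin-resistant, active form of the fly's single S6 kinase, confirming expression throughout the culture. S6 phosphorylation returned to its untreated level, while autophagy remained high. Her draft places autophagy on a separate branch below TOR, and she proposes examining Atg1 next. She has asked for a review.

Her interpretation is reasonable. An incomplete rescue can mislead when a drug suppresses several isoforms and the construct replaces just one, leaving the others' outputs unrestored. These cells have only one S6 kinase, however, and the recovered S6 phosphorylation shows that its activity is back. No second isoform remains inhibited, so there are no isoform knockdowns to compare.

She should keep the separate branch and state that restoring S6 kinase activity does not prevent rapamycin-induced autophagy. Atg1, an established TOR target, is a sensible next step.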